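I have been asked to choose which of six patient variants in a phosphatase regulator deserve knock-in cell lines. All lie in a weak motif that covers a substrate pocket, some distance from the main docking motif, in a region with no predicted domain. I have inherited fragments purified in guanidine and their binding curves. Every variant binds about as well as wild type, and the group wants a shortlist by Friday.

I can't rank these yet. Guanidine may have disrupted local structure that lets both motifs bind together, even after its removal. My wild type could be hanging on by its anchor alone, making harmful variants look harmless. I'll remake everything cold, without denaturant, including a weak-motif deletion, then titrate each fragment against a fluorescent probe for that pocket. If the motifs cooperate, wild type's competition constant should approach its overall dissociation constant. Evidence for this damage is thin, so I'll test the old wild type alongside. Variants that compete poorly after native purification make my shortlist.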